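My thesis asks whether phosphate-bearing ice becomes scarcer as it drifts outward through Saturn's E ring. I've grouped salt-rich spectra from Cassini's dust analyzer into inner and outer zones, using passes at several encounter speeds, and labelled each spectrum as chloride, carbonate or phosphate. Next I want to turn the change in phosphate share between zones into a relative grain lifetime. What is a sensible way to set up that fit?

Make the two zones comparable before fitting anything. The analyzer starts either at impact or when an abundant ion arrives, and for salty grains the latter usually sacrifices the Na⁺ peak. Without it, phosphate grains appear to fall outside the salt-rich category, while cluster peaks keep the other types inside. A zone with more ion triggering could therefore look depleted with no real change in composition.

Retrieve each event's trigger mode and make a table of subtype by mode for each zone. If phosphate sits almost entirely among impact triggers, beyond what binomial chance allows, retain only those events. In each zone, count N retained salty spectra and k phosphate ones, and fit your lifetime model to k out of N with a binomial likelihood. Where about a third of events are retained, the share can roughly triple, but don't apply one factor to both zones.

Show the unrestricted fit too, and note your assumption that all subtypes are equally likely to trigger on impact. Support for this effect is limited to a few grains. To test it, mask full spectra up through sodium and see which types keep their salt-rich label.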